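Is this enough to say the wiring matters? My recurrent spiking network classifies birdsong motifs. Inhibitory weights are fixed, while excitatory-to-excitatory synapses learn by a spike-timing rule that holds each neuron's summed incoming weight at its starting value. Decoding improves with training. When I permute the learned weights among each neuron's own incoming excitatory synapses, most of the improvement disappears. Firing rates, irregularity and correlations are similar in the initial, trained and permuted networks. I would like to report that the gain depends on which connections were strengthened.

Best answer: Yes, your permutation is a suitable control for that claim.

Shuffling becomes misleading when plasticity also changes the balance of excitation and inhibition. Stronger inhibition can improve decoding by itself, and scattering weights that were fitted to each cell's drive can leave some cells badly under-inhibited. In that case you would need an untrained random network set to the final balance.

Your rule, however, conserves each neuron's total excitatory weight, and inhibition never changes. Your permutation conserves those totals too, and the firing statistics show no sign of destabilization. A random network matched to your final balance would just be another initial network, so carry on with the analysis you have.

1. For each seed, freeze the initial and trained weights.
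2. Make several independent permutations of the trained weights, staying within each neuron's incoming excitatory synapses as you do now.
3. Present identical motifs to every version, and record the rates, interspike interval variability and pairwise correlations for your report.
4. Fit a new readout to each version. This is the step to be most careful about, because a decoder carried over from the trained network can fail even when the information is still present.
5. Score each readout on held-out renditions, averaging over the permutations within each seed.
6. Calculate (trained − permuted) / (trained − initial), which is the share of the gain lost on rearrangement, and give an interval across seeds.

If accuracy returns to roughly its initial level with fresh readouts, you can say that the improvement depends on which inputs each neuron strengthened. State in your methods that the summed weights were conserved, and keep the claim to the motifs and difficulty you tested.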